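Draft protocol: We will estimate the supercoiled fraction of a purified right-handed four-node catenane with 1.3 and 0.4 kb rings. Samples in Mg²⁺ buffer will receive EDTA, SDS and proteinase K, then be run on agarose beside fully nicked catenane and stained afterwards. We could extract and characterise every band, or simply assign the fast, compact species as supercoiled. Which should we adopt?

Comments: Bound protein might shift the bands, but SDS and proteinase K remove it.

The shorter route equates compactness with supercoiling, which can fail when a surface reshapes molecules. On Mg²⁺-treated mica, these catenanes lose most plectonemic crossings and look more clustered when nicked, probably because negative supercoiling no longer opposes a link-induced positive loop. That requires adsorption, however. DNA moving through agarose keeps its plectonemes, and small supercoiled molecules outrun their nicked counterparts. Ordinary assignment by mobility is sufficient.

1. Run the gel and stain it as drafted.
2. Assign the fastest catenane band as supercoiled and the band matching the marker as fully nicked. Molecules with one nicked ring run between them.
3. Report the supercoiled band's share of the lane signal.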